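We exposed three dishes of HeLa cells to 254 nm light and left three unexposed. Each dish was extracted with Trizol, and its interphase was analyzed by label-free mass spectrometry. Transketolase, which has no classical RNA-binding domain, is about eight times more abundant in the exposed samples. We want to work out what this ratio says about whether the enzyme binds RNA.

Repeat with SILAC-labeled cells, mixing equal irradiated and unirradiated populations before extraction. To see why, write irradiated intensity as bound plus free protein, CL = B + F. A separately extracted control contains less free protein, f, because crosslinked complexes increase carryover. Thus (B + F)/f can be reproducibly large even when B is zero. Pooling makes the control intensity nCL = F, so B = CL − nCL. Call transketolase a binder only if, on an immunoblot of equal aliquots, RNase strengthens its normal-mass band by removing the RNA that retarded it.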